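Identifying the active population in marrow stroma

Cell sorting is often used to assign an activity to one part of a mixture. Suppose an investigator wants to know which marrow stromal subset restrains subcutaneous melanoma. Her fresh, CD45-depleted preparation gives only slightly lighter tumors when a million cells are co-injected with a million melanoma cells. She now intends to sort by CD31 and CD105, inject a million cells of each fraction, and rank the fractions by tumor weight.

A ranking is useful only at a dose where suppression can be seen, so she should first lower the dose of unsorted cells. A weak effect at equal numbers seems to call for enrichment, yet it may reflect too much stroma. Inhibition can be distinct at a stromal-to-tumor ratio of 0.1, faint at 1, and lost at 2. Fractions compared at high doses might therefore be wrongly dismissed.

With melanoma fixed at 10⁶ cells, she should compare ratios of 0, 0.1, 1, and 2 in about twelve mice each, treating 0.1 as the main test. Tumors are weighed after about two weeks, and the best ratio is confirmed independently. Only then should she sort, comparing equal numbers of each fraction at the working dose alongside unsorted stroma, CD45-positive cells, and tumor alone. CD31-negative cells, particularly those without CD105, are the leading candidates.

This dose behavior has a narrow evidence base, and findings differ among laboratories. Anyone planning such a sort should verify it through the preliminary titration.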